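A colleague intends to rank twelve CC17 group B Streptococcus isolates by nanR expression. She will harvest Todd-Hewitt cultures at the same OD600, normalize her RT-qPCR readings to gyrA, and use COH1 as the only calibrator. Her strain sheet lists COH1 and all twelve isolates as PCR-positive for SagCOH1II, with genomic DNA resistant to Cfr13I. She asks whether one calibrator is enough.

One is enough for this panel. The choice of reference distorts a nanR comparison when the reference and the isolates differ in SagCOH1II, the restriction-modification system that both hinders transformation and raises nanR mRNA through methylation. BM110 is the familiar example. It takes up plasmids readily because it lacks the system, and for the same reason it makes less nanR mRNA than the carriers that form about 90% of CC17.

Her strain sheet rules out that mismatch. The PCR entries show that every strain has the system, and resistance to Cfr13I shows that it is methylating their DNA. COH1 therefore matches the panel and also belongs to the majority of the lineage. A second calibrator would use extra wells without improving the ranking.

For each culture, she should subtract the gyrA Ct from the nanR Ct, then subtract the corresponding COH1 difference to obtain ΔΔCt. She can rank the isolates by 2^(−ΔΔCt) and run the experiment as written.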